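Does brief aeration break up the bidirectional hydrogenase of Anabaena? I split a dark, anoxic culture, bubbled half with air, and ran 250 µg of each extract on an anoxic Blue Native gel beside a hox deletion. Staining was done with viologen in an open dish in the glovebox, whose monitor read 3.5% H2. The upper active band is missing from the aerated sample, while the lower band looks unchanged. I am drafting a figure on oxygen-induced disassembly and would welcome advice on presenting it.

Best answer: Restain under pure hydrogen before you claim disassembly. Your dish contains only about 30 µM H2, against about 0.8 mM under the pure gas. Besides feeding the reaction, H2 helps oxidized [NiFe] enzymes recover, so an intact complex that has met air may stay colourless in a glovebox. Other major forms could be missing from both lanes.

Load all three samples equally on two fresh gels. While still in the box, close one inside a gas-tight container of anoxic buffer with 1 mM benzyl viologen. Purge with 100% H2 at a properly vented station, maintain that atmosphere, and take pictures through the wall until the pattern stops gaining bands. Give the second gel identical dye and time in glovebox gas.

Base your figure on the first gel. If the upper band returns, its absence depended on the assay. If it stays missing, slice the lanes and use mass spectrometry to see whether the subunits really move. This behaviour is known only qualitatively, for one enzyme, and its mechanism is unsettled, so show both gels.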